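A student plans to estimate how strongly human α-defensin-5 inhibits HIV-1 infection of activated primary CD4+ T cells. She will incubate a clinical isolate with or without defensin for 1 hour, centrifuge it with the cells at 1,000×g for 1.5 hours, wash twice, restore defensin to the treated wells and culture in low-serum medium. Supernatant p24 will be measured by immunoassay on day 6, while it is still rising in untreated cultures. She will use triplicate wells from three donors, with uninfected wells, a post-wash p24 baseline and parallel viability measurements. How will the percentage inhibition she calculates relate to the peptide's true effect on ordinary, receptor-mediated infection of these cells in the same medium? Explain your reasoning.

Her percentage should be a reasonable estimate of the peptide's effect on receptor-mediated infection in that medium, within donor and assay variation.

Centrifugation would undermine this if it forced virus into cells without receptors, bypassing a step that defensin blocks. However, 1,000×g supplies far too little energy to fuse lipid bilayers. Spinning mainly increases virus-cell contact, and productive entry still requires envelope protein to engage CD4 and a coreceptor. Treated and untreated wells receive the same spin, and subsequent rounds of infection occur without it, with defensin restored to the treated wells.

The post-wash baseline accounts for leftover inoculum, uninfected wells establish assay background, and viability measurements reveal whether reduced p24 reflects cell death. Because untreated p24 is still rising, the controls have not reached a plateau that would let treated cultures catch up.

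She should calculate 100 × (1 − treated/untreated) from baseline-corrected p24 for each donor, then summarize the three values as inhibition of viral replication over six days.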